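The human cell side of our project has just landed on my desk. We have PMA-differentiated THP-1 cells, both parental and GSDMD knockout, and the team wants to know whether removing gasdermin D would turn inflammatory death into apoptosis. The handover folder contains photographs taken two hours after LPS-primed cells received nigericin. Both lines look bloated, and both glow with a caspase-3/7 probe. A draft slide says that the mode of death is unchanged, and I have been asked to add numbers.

I cannot support that slide from these pictures. In mouse macrophages lacking GSDMD, nigericin can produce a necrotic appearance despite active apoptotic caspases, probably because the ionophore upsets osmotic balance. The glow settles nothing either, as pyroptosis also produces it.

I want to repeat this with 5 mM ATP. Even the mouse findings are inconsistent across labs, and THP-1 cells may respond differently, so I need a pilot with both triggers. It must show that ATP activates NLRP3 in our cells, with an NLRP3-inhibited control to expose unrelated blebbing. I will also blot for strong caspase-3 and caspase-8 cleavage.

I will load primed cells with the probe and 0.1 µg/mL propidium iodide two hours before triggering, take a baseline, and then film every few minutes past the two-hour mark. Each cell's lag is its iodide entry time minus its probe onset time, and the parental spread tells me what is simultaneous. Cells that shrink and fragment with a clearly positive lag are apoptotic, even if they leak later. Swollen cells with coincident signals are lytic. I will report conflicting cases separately.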